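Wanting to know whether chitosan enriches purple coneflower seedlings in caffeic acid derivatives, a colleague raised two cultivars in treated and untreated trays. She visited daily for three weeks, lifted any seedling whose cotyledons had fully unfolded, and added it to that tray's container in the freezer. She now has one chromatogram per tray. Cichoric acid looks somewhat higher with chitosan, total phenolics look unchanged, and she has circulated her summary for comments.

Numbers like these arise when a slowly, unevenly germinating lot feeds seedlings of different ages into one container. Each chromatogram is an average of prompt and delayed seedlings, weighted by dry mass. Although picked at one stage, those groups may differ in composition more than the treatments do, and chitosan may act differently on each. Her increase could be a general response, a diluted response in one group, or just a change in their proportions. Flat totals settle nothing, since compounds can move in opposite directions.

The containers cannot be unmixed, so I recommend a new sowing.

1. Germinate roughly 200 seeds from each lot and use their timing to define early and late windows in advance.
2. Keep cultivars in separate replicate trays, with enough seed for even the smaller cohort to yield around 0.1 g dry.
3. Continue daily picking at full expansion, but store each window's seedlings separately. This is the essential change. Tally and discard any that have grown past the stage.
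4. Take the same organs throughout and measure shoots and roots, because cohorts may differ in build. Count, weigh, freeze and freeze-dry each tray's cohorts, then record dry masses and extract them individually.
5. Model each compound and class using treatment, cohort, cultivar and their interactions. Add tray as a random effect, since two samples from one tray are not independent.
6. Present chitosan effects within each cohort, together with cohort shares.
7. If a tray value is wanted, calculate C = (1 − w)E + wL from the early concentration E, late concentration L and late dry-mass share w. Substitute the untreated trays' w to see how much of the effect reflects shifted proportions.

This advice rests on sparse evidence from salt-treated melon. If a coneflower pilot shows that the cohorts match in composition and response, she can combine them again. If they differ, this design cannot say whether germination speed, length of exposure or genetics is responsible.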